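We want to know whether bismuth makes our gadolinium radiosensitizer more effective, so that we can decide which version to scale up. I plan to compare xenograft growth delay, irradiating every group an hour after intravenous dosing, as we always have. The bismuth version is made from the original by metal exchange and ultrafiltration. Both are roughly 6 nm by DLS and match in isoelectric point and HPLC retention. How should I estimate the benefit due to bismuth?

Your reprocessed particle sits right at the kidney's filtration threshold, where 1–2 nm that DLS overlooks may prolong circulation despite all three matching assays. An apparent bismuth benefit could therefore reflect exposure.

First check both diameters by Taylor dispersion. Regardless of the result, follow each particle at treatment dose in blood, tumor and surrounding tissue at 1, 4 and 24 hours and one week, using three or more mice per time. Give each an interval with high tumor content and low levels in blood and surroundings. If these differ, add matched-interval groups before crediting bismuth.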